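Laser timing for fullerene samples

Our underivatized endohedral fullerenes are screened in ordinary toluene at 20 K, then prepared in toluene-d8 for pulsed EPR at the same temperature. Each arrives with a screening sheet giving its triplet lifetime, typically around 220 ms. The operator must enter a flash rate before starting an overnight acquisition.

1. Multiply the screening lifetime by 1.4. Deuterated glass can slow even a hydrogen-free triplet's decay by roughly 1 s⁻¹, which matters at these lifetimes.
2. Keep f ≤ 1/[τ ln(100)] so that at most 1% survive between flashes. For 220 ms scaled to 308 ms, use 0.7 Hz or less.
3. Remeasure the slow absorptive echo decay over five expected lifetimes at 0.4 Hz, because the multiplier is only thinly supported.
4. Reset f, then halve it. Unchanged lifetime and signal per shot confirm adequate recovery.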